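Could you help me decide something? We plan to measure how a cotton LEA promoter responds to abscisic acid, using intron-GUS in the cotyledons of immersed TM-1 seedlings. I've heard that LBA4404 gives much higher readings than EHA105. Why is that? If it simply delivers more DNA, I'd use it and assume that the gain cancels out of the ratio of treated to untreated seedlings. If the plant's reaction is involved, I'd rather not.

Nobody knows why, so you cannot assume that the gain cancels. The roughly fourfold advantage rests on one promoter, GhGPX1, which might itself respond to infection. LBA4404 does induce the wound marker GhWRKY40 more, about sevenfold against fourfold for EHA105, but that does not show that stress causes the extra signal. Because abscisic acid is a stress hormone, added stress could confound your ratio either way. I would choose EHA105 and proceed like this.

1. Prepare degassed half-strength MS at pH 5.8 with 3% sucrose and 165 µM acetosyringone. Soak surface-sterilized, seven-day-old seedlings for two hours, then give them two minutes at 0.7 kg/cm² vacuum. Adding bacteria before the vacuum kills them.
2. Resuspend EHA105 to OD600 0.8–1.0 in that solution with 0.01% Tween 20. Unlike Silwet L-77, it improves signal with no extra marker induction.
3. Shake the seedlings in the suspension for five hours (25 °C, 120 rpm) and wash them twice. Plan on only about 60% transforming.
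4. Keep them on solid half-strength MS with kanamycin and rifampicin, each at 50 µg/mL, under 16-hour days at 26/20 °C. Leave out cefotaxime.
5. Apply hormone or solvent so that both groups are harvested on day five, before the marker climbs further.
6. Determine 4-MU per minute per milligram of protein and subtract the same-strain promoterless control before forming your ratio. Quantify GhWRKY40 against GhUBQ7 by qRT-PCR, as 2^(−ΔΔCt) over mock inoculation.

Begin with a small run in both strains, using your construct without hormone, 35S intron-GUS, and promoterless and mock controls, with no fewer than three seedlings each. A reading above background with EHA105 settles it. Otherwise, LBA4404 qualifies only if it raises both constructs similarly and its marker induction is tolerable. If it raises yours alone, suggesting infection-driven expression, or leaves yours unchanged, do the hormone experiment in EHA105.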